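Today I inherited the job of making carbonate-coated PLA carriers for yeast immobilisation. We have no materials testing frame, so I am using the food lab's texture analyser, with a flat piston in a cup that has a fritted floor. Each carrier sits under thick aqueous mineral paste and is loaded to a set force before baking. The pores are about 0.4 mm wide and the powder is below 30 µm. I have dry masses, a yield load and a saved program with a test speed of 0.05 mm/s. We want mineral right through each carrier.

Converting units, I see that 0.05 mm/s is only 3 mm/min. A fritted cup is a draining mould, whichever instrument drives it. At that pace I would probably filter the paste into an immobile cake before it entered the pores. The analyser would report its target force, and I could still have almost bare carriers.

I will set 2.5 mm/s, which is 150 mm/min and within the useful range of 100–200 mm/min. That must be the test speed, since a quick pre-test approach ends at contact. The piston should keep moving at that rate until it reaches a force below both yield and the load cell's limit. If a spare shows overshoot, I will reduce the force setting first.

Afterwards I will bake the carriers in their packed powder just above the melting peak, cool them, sonicate in water for 30 minutes, and dry them.

Support for this speed range is preliminary, and my frit may drain faster. I will vary only speed, find where mass gain flattens, and inspect a cut face.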